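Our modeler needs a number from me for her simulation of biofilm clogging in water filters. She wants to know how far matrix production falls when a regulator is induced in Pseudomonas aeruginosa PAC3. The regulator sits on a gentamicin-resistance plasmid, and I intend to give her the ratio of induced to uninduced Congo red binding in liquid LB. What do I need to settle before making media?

Her ratio is only useful if both numbers represent binding. My habit would be to keep selection on, but gentamicin drops Congo red out of solution in LB, and that dye ends up in the pellet too. Although this is bench knowledge without a controlled comparison behind it, I will build the assay around it. Putting equal antibiotic in both arms would not rescue me, because even an identical extra loss would pull the ratio toward one.

So gentamicin stays in my maintenance cultures, at 50 µg/mL, and out of all assay cultures and controls. I will use Lennox LB with 40 µg/mL dye, with or without inducer, for 3 static days at 37°C. After homogenizing and spinning for 5 minutes at 14,000 g, I will read OD490, subtract the dye-free wild-type background, and express the shortfall from bacteria-free dye medium as a percentage of that medium's reading.

Plasmid loss could also shrink the effect, so I will plate endpoint samples with and without gentamicin and try a shorter run if loss is substantial. She will get the ratio from gentamicin-free cultures that retained the marker.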